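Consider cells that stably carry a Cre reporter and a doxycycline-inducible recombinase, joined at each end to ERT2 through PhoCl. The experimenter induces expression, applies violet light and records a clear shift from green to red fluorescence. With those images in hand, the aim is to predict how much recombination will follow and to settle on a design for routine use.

The telling detail is that each Cre has two tethers, and either can hold it back. Red fluorescence reports individual converted PhoCl domains, whereas release requires two separations within the same molecule.

Call the amount of fusion E and the independent separation probability p. Free enzyme is then Ep². At an illustrative p of one in ten, just one Cre in a hundred escapes. Visible conversion can therefore accompany no detectable recombination.

Raising E also raises leak. Deleting one tether improves release to Ep, but leaves a single, leaky anchor. Moving the second anchor behind the first preserves Ep while strengthening retention, which leads to Cre-PhoCl-ERT2-linker-ERT2. Use complete Cre with an exposed N-terminus, because this model is only plausible and missing N-terminal residues could also explain failure.

Residual leak depends on how much fusion is present and for how long. Accordingly, induce for just 24 hours, starting near 2-10 nM doxycycline in cell lines, and apply light soon after washout. Test the prediction by counting switched cells after five to six days, alongside untreated, light-only and doxycycline-only controls.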